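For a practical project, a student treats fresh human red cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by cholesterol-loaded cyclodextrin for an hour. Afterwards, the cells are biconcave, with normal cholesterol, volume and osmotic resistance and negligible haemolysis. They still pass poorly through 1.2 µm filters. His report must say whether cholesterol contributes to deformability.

**1. Most people would first compare cholesterol totals, declare the rescue successful and blame reagent damage. Why is that unsafe?**

Totals can normalize while cholesterol-enriched domains along the curved edge fail to reappear. Shape and osmotic resistance offer no safeguard, since both can be normal without those domains.

**2. What should he measure next?**

He should map domains on living untreated, depleted and reloaded cells from one donor. After 25 minutes at 20 °C in 0.55 µM mCherry-D4, which binds cholesterol, washed cells get four minutes to adhere to poly-L-lysine and four to spread. In confocal images taken straight away, he counts edge and centre domains per face. Both the count and the ratio of edge domains to all domains must rejoin a range defined beforehand from untreated replicates.

**3. Suppose only central domains return. What can he report?**

He can report restored amount with incompletely restored organization, so cholesterol remains a candidate. He cannot claim that the missing domains cause poor filtration. Evidence is slight, and another reloading regimen might bring them back, which he could test by imaging and filtering again.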